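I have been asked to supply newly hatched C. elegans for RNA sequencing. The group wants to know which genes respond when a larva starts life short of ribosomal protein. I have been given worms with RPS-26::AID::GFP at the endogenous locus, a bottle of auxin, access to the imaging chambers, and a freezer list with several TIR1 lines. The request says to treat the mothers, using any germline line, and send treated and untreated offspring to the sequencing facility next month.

The sequencing only answers the question if the hatchlings really have less protein, and that depends first on the TIR1 driver. "Any germline line" will not do. With *gld-1p*, hatchling RPS-26 can stay unchanged even at 1 mM auxin, and I would pay to compare two undepleted samples. Late oogenesis may replace what is lost distally, though the cause is unsettled. I will use *sun-1p*, which acts in the germline and early embryo. Ubiquitous *eft-3p* would also hit the mother's soma.

1. I will make the tagged gene and *sun-1p::TIR1* homozygous.
2. I will raise mothers without auxin to L4, then give them 250 µM IAA for 24 hours at 25°C. Controls will be untreated mothers of the same strain, because the tag slightly reduces body size.
3. I will pick 1.5- to 2-fold embryos into individual auxin-free chambers with abundant food and image every 10 minutes, planning on about 100 animals per condition over three experiments.
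4. At hatching, I will divide background-subtracted fluorescence by body area and normalize to controls. I want a 10-15% drop and can titrate around 250 µM. If high doses do nothing, I will change the driver.
5. I will estimate volume V from straightened outlines, assuming rotational symmetry, apply a three-point median filter, and fit d(ln V)/dt by robust regression over roughly 2.5-6 hours after hatching.
6. I will check that dimmer individuals tend to grow more slowly, and that fluorescence and growth recover together.

Only then will I collect RNA, early in L1, since the deficit largely disappears during that stage.

The evidence on drivers is thin, covering one protein under unequal treatments, so step 4 is my own check. I must also describe the samples as hatching with less protein, because I cannot separate reduced maternal loading from degradation in the embryo.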